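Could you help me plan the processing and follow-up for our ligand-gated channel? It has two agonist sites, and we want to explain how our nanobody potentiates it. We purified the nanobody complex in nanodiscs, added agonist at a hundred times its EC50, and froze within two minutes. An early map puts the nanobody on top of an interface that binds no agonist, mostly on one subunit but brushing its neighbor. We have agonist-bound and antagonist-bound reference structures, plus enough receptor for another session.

A quick model would put agonist in both sites and could be wrong by a whole ligand. Your potentiator bound first, and by favoring the agonist-bound shape it may have closed an empty pocket without going near it. Here is how I would proceed.

1. Spend your remaining receptor on matched samples, since order of addition matters most. Give one agonist before nanobody, for the fully occupied complex, and give the other nanobody first. Keep concentrations equal and log incubation times.

2. Predict each site now. List all contacted subunits, including the neighbor that is merely brushed, and identify the lid each carries, even on its opposite face. Those pockets may be shut and vacant in your present sample while the others fill.

3. Process in C1 and import no template ligands. Within each map, choose a level giving strong agonist density at the uncontacted site, then examine the contacted site without changing it. Verify that nearby side chains are similarly resolved.

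4. Measure subunit tilt and lid closure against both references, ideally ones obtained with a functionally silent binder. Report these separately from occupancy, because an empty pocket can have a nearly perfect agonist-bound backbone.

5. Compare the preparations. A closed site lacking agonist only when nanobody came first supports kinetic exclusion. If both lack it, look into competition, negative cooperativity and weak local resolution.

6. Measure nanobody affinity with and without agonist, and record current decay on washout. Tighter binding shows positive coupling but does not prove occupancy on the grid. A binder clamping occupied pockets can slow washout, whereas a remote one may not.

Treat this as a hypothesis. Its structural support is narrow, entry rates have not been measured, and absent density can hide low occupancy. It becomes less likely if your nanobody dissociates quickly or the mixture reaches equilibrium.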